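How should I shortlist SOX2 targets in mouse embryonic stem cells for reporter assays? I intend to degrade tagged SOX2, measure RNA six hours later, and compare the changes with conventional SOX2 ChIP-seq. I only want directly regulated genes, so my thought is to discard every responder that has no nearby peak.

Keep responders with a proximal SOX2 motif as candidates, even without a peak. Conventional ChIP misses occupied SOX2 sites, mainly in closed chromatin, although what most of them do is unknown. Search beyond start sites too.

First tally how many established targets your map detects. Then seek the missing ones, and your candidates, in another high-quality ChIP dataset, which may rescue many. Being absent twice doesn't prove a site unbound. If established targets also fail to appear in either map, footprint or mutate a candidate's motif before discarding it as indirect.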